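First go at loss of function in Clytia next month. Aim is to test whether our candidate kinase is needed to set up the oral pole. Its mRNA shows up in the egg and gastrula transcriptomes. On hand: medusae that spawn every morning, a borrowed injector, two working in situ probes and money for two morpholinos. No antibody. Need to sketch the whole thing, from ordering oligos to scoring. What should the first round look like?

I'd buy two nonoverlapping translation-blocking morpholinos, since splice blockers would miss the maternal mRNA. Without an antibody, their agreement is your best initial evidence of specificity.

1. Sequence the 5′ UTR and start region from your own medusae before ordering. Target one oligo over the start codon and one upstream.
2. Practice with fluorescent dextran until most injected eggs make normal planulae. Spawning comes about two hours after lights on, so have needles ready. Inject unfertilized eggs and fertilize within an hour of release.
3. Try each oligo at roughly 0.25, 0.5 and 1 mM, injecting 2 to 3% of egg volume. Aim for 30 to 50 embryos per condition, with dextran-only and uninjected siblings, plus a control morpholino if you can borrow one.
4. Repeat the highest dose that leaves cleavage normal on three mornings, culturing at 18°C.
5. Score blind for localized ingression at early gastrula, then elongation and directed swimming at one and two days. The later look separates delay from failure.
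6. Fix gastrulae and planulae for in situs. Ideally use Brachyury for oral identity and FoxQ2a for aboral, making these if your probes don't cover both poles.

Oral loss with aboral expansion from both oligos justifies a rescue with morpholino-resistant mRNA. Normal embryos are inconclusive because maternal protein may suffice. In that case, check the oligos against a target-site reporter, then try a kinase-dead construct or selective inhibitor.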